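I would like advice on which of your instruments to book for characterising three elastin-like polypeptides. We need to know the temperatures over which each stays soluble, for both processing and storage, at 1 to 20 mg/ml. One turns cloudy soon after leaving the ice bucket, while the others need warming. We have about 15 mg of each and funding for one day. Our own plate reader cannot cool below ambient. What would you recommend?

Book a UV-visible spectrophotometer with a Peltier multicell holder that cools to about 2°C, plus a dry gas purge to prevent condensation. Add DLS for the sensitive protein if time allows, using 2°C steps from 0°C at your working concentration. It may start aggregating while still clear, in which case long cold spins during processing would lose more than brief ones.

Measure 1, 5 and 20 mg/ml in your working buffer, using roughly 100 µl microcuvettes, which takes under 5 mg of each protein. Follow turbidity at 350 nm from 2 to 70°C at 1°C per minute, then cool to check reversibility. Cloud point against log concentration lets you interpolate. With only one cell position, prioritise 20 mg/ml, which should cloud first.

Dissolve everything overnight in the cold, and load the sensitive protein into prechilled cuvettes. Plan to work at least 5°C below the onset of clouding where possible, and confirm storage by holding spare aliquots at that temperature for a week.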